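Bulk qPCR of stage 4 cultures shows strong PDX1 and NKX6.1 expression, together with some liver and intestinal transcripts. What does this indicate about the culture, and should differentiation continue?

The culture most likely contains pancreatic progenitors alongside some off-target endoderm, which is common at stage 4. I would continue while checking the proportions, because bulk qPCR cannot distinguish a few strongly expressing contaminants from a large population, or show which markers are in the same cells.

Run PDX1/NKX6.1/CDX2 flow cytometry on a sister well now, with definitive endoderm as a negative control. Roughly 40% or more PDX1/NKX6.1 double-positive cells is reasonable for proceeding, and over 60% is good. At 20 to 40%, try two more days in stage 4 medium and retest. Below that, restarting is usually more economical, although GP2 enrichment can rescue a valuable batch.

Check what share of the double-positive cells express CDX2. Especially without BMP inhibition, they can carry an intestinal program themselves and yield few endocrine cells. There is no established cutoff, and low CDX2 doesn't guarantee success, so check NEUROD1 and NKX2.2 about three days into endocrine induction.

Also stain for AFP and CDX2 alongside the pancreatic markers. Distinct AFP-positive patches suggest hepatic cells, while CDX2-high, NKX6.1-negative regions suggest intestine and can occur in productive cultures. PDX1 also marks duodenum, so NKX6.1 is the more informative marker. Compare transcript levels with a successful batch, since fold changes over undifferentiated cells exaggerate trace expression.

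If contamination is substantial, first confirm that the next run gives over 85% definitive endoderm. For hepatic cells, check BMP inhibition during pancreatic specification, typically 100 to 200 nM LDN193189. For intestinal cells, check for excessive early WNT exposure and use fresh retinoic acid and SANT-1. For CDX2 within the progenitors, try 50 ng/mL Noggin throughout stages 2 to 4, checking that your line retains PDX1/NKX6.1 and gives more beta-like cells. Reaggregation after endocrine induction can remove many remaining non-endocrine cells.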